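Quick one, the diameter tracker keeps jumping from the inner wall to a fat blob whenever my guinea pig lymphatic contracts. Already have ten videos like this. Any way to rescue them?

Yes, they are very likely rescuable, provided you can still see the wall by eye during contraction. The easiest fix is to rerun the saved videos with the tracking window on a fat-free stretch, away from any valve. Keep the window narrow, and check its position on the most contracted frame as well as the most relaxed one. If your software allows it, limit the edge search to the wall's range of travel and cap the movement between frames at just above the fastest real contraction.

If it still jumps, make a kymograph in Fiji. Draw a line across the vessel, about five to ten pixels wide, and run Multi Kymograph. The walls appear as two continuous traces that you can usually distinguish from the fat and then threshold or trace by hand. If the whole vessel shifts sideways, register the stack first using translation only, so that you don't scale away the contraction.

Where fat hides the inner edge but the outer edge is clear, track outer diameter and convert it. Wall cross-sectional area stays roughly constant, so measure both diameters on a clear relaxed frame and calculate outer squared minus inner squared. Subtract that constant from each later outer diameter squared, then take the square root to get inner diameter.

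As a fallback, measure end-diastolic and end-systolic diameters by hand for five to ten consecutive contractions per condition. Together with a contraction count, that gives you amplitude, ejection fraction and fractional pump flow. Avoid smoothing or interpolating over the jumps, because they coincide with peak contraction and you would underestimate amplitude.

Try one video first and compare the result with a few manual measurements before doing the other nine, keeping the same site throughout each recording. For the next vessel, clear the fat from one short stretch without nicking the wall, and watch the tracker through several contractions before you record.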